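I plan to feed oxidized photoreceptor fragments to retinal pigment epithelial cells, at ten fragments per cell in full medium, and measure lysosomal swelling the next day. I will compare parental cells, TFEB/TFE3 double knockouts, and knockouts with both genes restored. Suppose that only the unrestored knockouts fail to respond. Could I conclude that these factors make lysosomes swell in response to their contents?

Most people would ask about off-target editing, but your restored line would answer that. My concern is that you are removing regulators of a whole pathway to test its last stage. Stages share machinery, so several can fail together. Likewise, clipping a protein's docking site for its partner 14-3-3 can seem to abolish affinity, when it only weakens it and also hinders the phosphorylation that must come first.

For you, eating the fragments comes first. Poor eaters would look protected, exaggerating the factors' role in swelling, and restoring the genes might merely restore appetite.

So you couldn't conclude that yet. Fibroblasts lacking both factors can accumulate less cargo even when fed, probably through reduced fluid uptake. Findings vary between labs, and your cells use phagocytosis, so treat this as a suspicion to test. Label the fragments with a pH-insensitive dye, exclude surface signal, and measure early uptake at several doses. Then choose a fragment number for each line that equalises internal load. If the factors act after ingestion, the difference in swelling should persist.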